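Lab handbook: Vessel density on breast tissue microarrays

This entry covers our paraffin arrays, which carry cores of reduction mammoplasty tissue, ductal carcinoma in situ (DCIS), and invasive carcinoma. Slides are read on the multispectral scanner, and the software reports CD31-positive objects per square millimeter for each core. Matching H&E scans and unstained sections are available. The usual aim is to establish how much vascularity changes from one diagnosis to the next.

Most capillaries in normal breast lobules can stain for CD36 without detectable CD31 or von Willebrand factor (vWF), whereas carcinoma vessels are CD31-positive and largely CD36-negative. DCIS shows both patterns. CD31 counts can therefore understate the normal baseline, and adding vWF will not restore it.

1. Stain CD36 and CD31 in separate channels on one section, because either alone favors one diagnosis. Include vimentin to help exclude CD31-positive plasma cells.
2. Set thresholds against controls without primary antibody, and titrate CD31 on lobular capillaries. A bright arteriole does not establish capillary detection.
3. Outline intralobular, interlobular, and tumor stroma separately, since CD36 staining is much denser inside lobules. Select regions by anatomy, because CD31 hotspots can bypass capillary beds.
4. Exclude adipocytes by shape, as they also express CD36.
5. Validate CD36-only objects in pilot sections. Single-file red cells, a laminin sheath, and continuity with CD31-positive vessels support calling them capillaries.
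6. Count every vascular profile carrying either marker once. This is the step that repairs the baseline. Merge CD36-positive pericytes with their vessel to avoid duplicates.
7. Calculate density as (CD36-only + CD31-only + double-positive vessels) / area. Report each class's share, because phenotype can change while density stays constant.
8. Calculate m = CD36-only vessels / all vessels for each diagnosis. CD31 alone inflates the tumor-to-normal ratio by (1 − m in tumor) / (1 − m in normal).
9. Repeat across plausible thresholds, since capillary CD31 may be low rather than absent.

The inflation might reach threefold, but that figure is extrapolated from measurements other than vessel counts. The pattern rests mainly on one laboratory's work, and findings elsewhere are mixed, so check m on our own arrays. Cores from other organs need fresh validation, especially where CD36-positive macrophages are common.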